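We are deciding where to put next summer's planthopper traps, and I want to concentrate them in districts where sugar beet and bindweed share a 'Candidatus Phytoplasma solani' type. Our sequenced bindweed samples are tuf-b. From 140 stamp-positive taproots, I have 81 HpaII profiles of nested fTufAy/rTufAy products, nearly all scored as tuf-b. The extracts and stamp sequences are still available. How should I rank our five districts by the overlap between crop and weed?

Only 81 of your 140 infected roots have a type, and those calls rest on HpaII alone. That enzyme leaves tuf-d looking like tuf-b, so the match with bindweed could be false. The 59 missing roots could also reorder your districts. Complete the typing before ranking them.

1. Take those 59 original extracts through fusAF1/tufBR1 and a semi-nested round with fusAF2/tufBR1. This is likely to recover most of them, although performance in your region needs checking.
2. Digest products from all roots, including the first 81, with TaiI at 65°C and separately with HpaII at 37°C. Read them on 8% polyacrylamide against tuf-a, tuf-b and tuf-d references made with the same primers, because the two amplicons differ in length.
3. Sequence each multilocus genotype and a few random roots per district. Recheck any tuf-d whose stamp genotype is not STOL.
4. Rank districts by the fraction of typed roots matching local bindweed, listing double failures alongside as partial genotypes.

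A shared type suggests where to trap, but it does not prove transmission.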